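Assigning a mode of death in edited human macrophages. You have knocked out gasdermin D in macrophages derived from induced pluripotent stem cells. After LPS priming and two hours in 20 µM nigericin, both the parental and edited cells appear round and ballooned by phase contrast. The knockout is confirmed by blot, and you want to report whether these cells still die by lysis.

Possible cause: Nigericin can swell GSDMD-deficient mouse macrophages even while their apoptotic caspases are active, probably by disturbing osmotic balance. If your cells behave similarly, scoring their outlines could reverse your conclusion.

Remedy: Pilot 5 mM ATP alongside nigericin. Findings differ between laboratories and may not transfer to human cells, so confirm that ATP activates NLRP3 in yours.

Prime for three hours with 100 ng/mL LPS. Two hours before stimulation, add a fluorogenic caspase-3/7 substrate and 0.1 µg/mL propidium iodide (PI). Photograph a baseline, stimulate, and image immediately and every few minutes, continuing past two hours in some wells.

Interpretation: Pyroptotic cells also activate the reporter, so subtract each cell's reporter onset time from its PI onset time. Parental cells define the range that counts as simultaneous. Shrinkage and fragmentation with a clearly longer lag indicate apoptosis, even if the cell later bursts. Swelling with simultaneous signals indicates primary lysis. List other combinations as ambiguous.

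Control: ATP itself causes blebbing, so include NLRP3-inhibited cells given ATP and disregard blebs that resolve.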